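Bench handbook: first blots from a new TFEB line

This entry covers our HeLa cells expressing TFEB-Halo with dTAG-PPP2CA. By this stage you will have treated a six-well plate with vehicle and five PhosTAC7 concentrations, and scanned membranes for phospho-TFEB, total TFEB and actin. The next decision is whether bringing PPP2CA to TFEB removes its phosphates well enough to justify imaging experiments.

Most people first divide phospho-TFEB by actin and call any decline success. However, chloroalkane bridges can deplete TFEB-Halo while leaving the remainder phosphorylated, which lowers that number too.

1. Calculate whole TFEB smear/actin and phospho-TFEB/total TFEB, because these separate abundance from phosphorylation.
2. Include lambda phosphatase-treated lysate. Its drop of roughly 20 apparent kDa shows what a real shift looks like.
3. Repeat the doses in expression-matched H118Q and dTAG-only lines. Recruited catalysis requires compound plus active enzyme, whereas fading everywhere indicates depletion.
4. If TFEB fades without dephosphorylation, replace Halo with bromoTAG and apply 100 nM BDPIC for two hours, with the same controls. Keep PPP2CA, because it can dephosphorylate TFEB rapidly through this non-covalent bridge.
5. Check co-immunoprecipitation, competition with a 10- to 100-fold excess of non-degrading tag ligand, and recovery one to four hours after washout. These tie the shift to bridging.
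6. Retest at endogenous levels, measuring localisation and transcription separately, because shifts can shrink and nuclear entry may bring little gene induction.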